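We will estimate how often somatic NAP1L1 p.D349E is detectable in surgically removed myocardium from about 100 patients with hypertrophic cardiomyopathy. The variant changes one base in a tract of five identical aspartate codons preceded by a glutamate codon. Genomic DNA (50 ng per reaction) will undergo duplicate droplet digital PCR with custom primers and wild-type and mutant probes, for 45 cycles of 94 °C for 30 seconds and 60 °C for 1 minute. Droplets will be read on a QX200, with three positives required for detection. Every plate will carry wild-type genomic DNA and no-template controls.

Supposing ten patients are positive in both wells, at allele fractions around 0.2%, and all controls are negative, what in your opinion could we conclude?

The variant lies in a short trinucleotide repeat, which raises the question of whether polymerase errors could create mutant-positive droplets. The numbers make that an unlikely explanation. Fifty nanograms contains roughly 15,000 haploid genomes, so 0.2% represents about 30 mutant copies per well, ten times the calling threshold. Because the DNA is partitioned before amplification, an error stays in its own droplet and must arise in the first few cycles to resemble a true mutant template. Slippage also tends to add or remove whole codons. Most decisively, the wild-type genomic controls carry the same repeat through the same 45 cycles. An error process yielding 30 droplets per well would appear in those controls and across the cohort, instead of recurring in both wells of the same ten patients.

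The result would support the conclusion that D349E is detectable in about 10% of these surgical specimens, with a 95% confidence interval of roughly 5–18%. The allele fraction fits a somatic variant carried heterozygously by about 0.4% of sampled nuclei, assuming diploidy.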